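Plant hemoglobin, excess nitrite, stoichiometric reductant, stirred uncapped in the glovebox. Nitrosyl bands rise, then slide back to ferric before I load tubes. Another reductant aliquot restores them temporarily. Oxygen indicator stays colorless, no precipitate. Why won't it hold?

Most likely the protein is turning over nitrite and running out of reductant. Ferrous hemoglobin reduces nitrite to NO and becomes ferric, so each ferrous nitrosyl costs two electrons starting from ferric protein. Stirring uncapped strips out NO, and excess nitrite oxidizes each vacated heme. That explains why another aliquot only buys you time.

For the next preparation, I'd make these changes:

1. Close the vessel. Use a nearly full septum vial or cuvette, mix briefly and stop stirring, so released NO can rebind.
2. Put reductant in excess over nitrite. For 100 to 200 µM heme, try 0.5 to 1 mM nitrite and 2 to 3 mM dithionite in 100 mM buffer at pH 7 to 7.5. Make the dithionite fresh in anaerobic, mildly alkaline solution and check it at 315 nm (about 8,000 per molar per centimeter), since it is often under strength.
3. Reduce the protein first and add nitrite last. Have tubes and liquid nitrogen ready, transfer by gastight syringe, and freeze as soon as the bands plateau. Once you know the timing, you can mix directly in the tube.

To check the explanation quickly, split your present mixture between a full, sealed cuvette and an open, stirred vial. If only the sealed portion holds, gas exchange is driving the loss. If both fade but a sealed portion with excess reductant holds, the electron shortage is the main problem. The colorless indicator makes box oxygen unlikely, though it won't report on a poorly degassed stock.

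If you need to keep nitrite in excess and reductant low, try adding 1 to 2 mM DEA NONOate after reduction, then seal, so free NO pushes dissociation backward. Your protein may need less, so check in a capped cuvette that the ferrous nitrosyl bands grow and hold without shifting.

If it still fades, or dithionite interferes with your experiment, leave out nitrite. Reduce the protein, desalt it anaerobically, and add two to three equivalents of DEA NONOate in a sealed vial, allowing about 45 minutes at room temperature and pH 7.4. With the excess oxidant gone, the nitrosyl should last long enough to load comfortably.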